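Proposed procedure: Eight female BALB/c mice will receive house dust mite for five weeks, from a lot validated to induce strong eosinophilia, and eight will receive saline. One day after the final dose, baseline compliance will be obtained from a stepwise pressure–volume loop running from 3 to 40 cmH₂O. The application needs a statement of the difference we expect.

Comments: Weak extract is the obvious fear, but this lot's potency is established.

Notice instead that the sweep reaches the top of its range without beginning at the bottom. A measurement can look exhaustive while leaving each subject's initial state uncontrolled, and that can mask a real difference. These lungs will share a starting pressure, but probably not a starting air volume.

Expect a deficit of about 6%, which takes roughly 35–60 mice per group to detect. Eight will probably yield a null result, inviting a false claim of normal compliance. From degassed lungs, the same peak pressure reveals a deficit of about 35%, detectable with three or four per group. Amend as follows.

1. Record the partial loop first, as a secondary outcome.
2. Under deep anesthesia, give pure oxygen for about five minutes, then occlude for five. This is terminal.
3. Inflate slowly to 40 cmH₂O and deflate to −10.
4. Report the deflation slope around 3–7 cmH₂O as the primary outcome, labeled full-range compliance.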